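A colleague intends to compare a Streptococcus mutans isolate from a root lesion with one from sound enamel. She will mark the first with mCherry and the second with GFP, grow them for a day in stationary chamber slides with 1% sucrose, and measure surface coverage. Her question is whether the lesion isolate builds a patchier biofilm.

A single S. mutans isolate can form a lawn with a GFP construct and clumps with an mCherry construct under these conditions, although the cause is unsettled. Patchiness in her lesion isolate could therefore come from labeling. She should first grow each tagged strain beside its untagged parent in three independent antibiotic-free cultures, plus tagged cultures under any planned selection. After confirming fluorescence, she should compare at least five brightfield sites per sample. Where a strain consistently differs, she should try the other reporter and recheck. I recommend proceeding only with strains that match their parents.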